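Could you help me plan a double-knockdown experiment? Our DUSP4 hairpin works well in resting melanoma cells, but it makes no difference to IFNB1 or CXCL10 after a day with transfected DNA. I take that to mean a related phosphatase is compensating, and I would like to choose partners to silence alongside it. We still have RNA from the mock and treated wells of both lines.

Before choosing partners, run DUSP4 on that stored RNA. Your case for compensation requires lasting depletion, yet DNA transfection can return a silenced message to normal within a day while controls show no shift. This is thinly documented, so test it directly.

Normalize each DUSP4 Cq by subtracting the reference Cq, then compute 2^−(ΔCq_hairpin − ΔCq_control) within each treatment. A value that is low in mock wells but near 1 in treated wells leaves you without evidence of redundancy. In that case, knock out DUSP4 alone before building any combinations.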